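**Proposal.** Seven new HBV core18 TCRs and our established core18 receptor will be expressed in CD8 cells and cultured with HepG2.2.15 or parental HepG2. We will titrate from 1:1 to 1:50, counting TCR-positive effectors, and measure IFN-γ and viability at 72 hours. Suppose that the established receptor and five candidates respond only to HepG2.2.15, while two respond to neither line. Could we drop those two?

**Review.** Differences in transduction rate might ordinarily explain two failures, but you count only receptor-bearing cells.

Elimination on a single antigen-positive line does invite a question. It misleads when the line shows too little of the relevant epitope for useful receptors to respond. Envelope S172 TCRs can miss these very cells while recognizing other targets, possibly because of low antigen and modest avidity, or cell background. A control against a different epitope would conceal such a gap.

Here, however, all eight receptors see core18, which HepG2.2.15 is known to present well. The six specific responses would confirm that in the same experiment, so the two failures would occur on a target validated for their own epitope. You could fairly conclude that they fall short where their competitors succeed. Keep the design, drop those two, and take the five forward for ranking.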